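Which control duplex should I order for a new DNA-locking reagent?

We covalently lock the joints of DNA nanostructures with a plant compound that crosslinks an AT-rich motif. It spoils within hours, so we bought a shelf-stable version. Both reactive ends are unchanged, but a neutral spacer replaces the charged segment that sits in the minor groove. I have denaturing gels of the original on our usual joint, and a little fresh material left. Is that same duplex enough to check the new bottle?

Best answer: No. A perfectly good bottle could barely crosslink that duplex.

The charged segment may both attract the compound to AT-rich grooves and keep it out of GC sites by clashing with guanine amino groups. Removing it would then hurt your joint while helping other sites. Those changes need not stop at a tie, so the preference can reverse with both reactive ends intact.

Order matched duplexes with one candidate site each, including single and double GC substitutions at central, reacting and flanking positions. Run both compounds across the set, in the same buffer if possible. Give each an exposure that leaves its best substrate unsaturated. Divide the crosslinked band's intensity by the sum of the crosslinked and uncrosslinked intensities, then rank the duplexes separately for each compound.

If the rankings agree, including the rejected sites, confirm the reacting bases by cleavage mapping and check the adduct mass before switching. Reversal has little direct evidence behind it and its cause is unproven, so let your panel decide.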